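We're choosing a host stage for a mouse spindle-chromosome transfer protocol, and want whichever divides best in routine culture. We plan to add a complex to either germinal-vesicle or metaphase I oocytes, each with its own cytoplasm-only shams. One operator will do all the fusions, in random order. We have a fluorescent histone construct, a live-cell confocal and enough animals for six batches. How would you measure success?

Differences in operator skill would be the first concern for many, but you have one person doing everything in random order.

The harder issue is that you're ranking living preparations, and the obvious readout, continuous recording, is itself a treatment. Applying it uniformly can still change the difference between groups, because they needn't respond to it alike. When heart cells are electrically paced to make a comparison fair, genetic differences in beat duration can disappear, probably because the stimulus cuts short a voltage drift that distinguishes them.

In your case the imposed condition would be fluorescence imaging, and the particular risk is a widened gap. Germinal-vesicle hosts given extra chromosomes have been reported to fail only when filmed, whereas metaphase I hosts divide well after transfer. The evidence is modest and the reason unproven, but movies alone could make you discard a stage that works in ordinary culture.

Transfer may make a host more sensitive to imaging, which even identically filmed shams won't correct for. So base the choice on recipients and shams of both stages that stay in the incubator. Count polar bodies once, allowing each stage its full maturation time, and confirm with chromosome spreads, since extrusion can happen without segregation. If you also want movies, give every oocyte the reporter and film a random half of each group. For each stage separately, calculate sham minus recipient division with and without filming, and check that batches agree. Reject a stage for poor division only if its recipients also do poorly unfilmed.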